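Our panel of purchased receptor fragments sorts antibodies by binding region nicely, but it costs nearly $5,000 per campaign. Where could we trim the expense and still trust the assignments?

I'd bin the antibodies by competition first, then run only two or three per bin against a smaller fragment panel. Keep buying the fragments that separate your bins, since they tie each group to a region.

1. Prune the panel using past results. Reanalyze old campaigns with each fragment left out, and drop those that never change an assignment. Keep the full ectodomain and, ideally, one positive and one negative fragment for each region. Don't skip a single domain just because the larger fragment containing it was negative. Some antibodies, particularly glycan-reactive ones, miss the larger piece yet bind the domain well, possibly because construct boundaries alter exposure or glycosylation.

2. Use less protein. ELISA coating at 0.5 to 1 µg/mL and 25 µL per well in 384-well plates gives about 4,000 wells or more per 100 µg, before dead volume. Titrate with a weak binder so that you don't lose those first.

3. Make each purchase last. If the receptor stays the same, ask for a bulk quote on single lots and store single-use aliquots at -80 °C.

4. Build a reference set. Choose one or two mapped antibodies per region and compete new ones against them on the ectodomain, using a 20- to 50-fold excess of blocker and a self-blocking control. Neighboring domains can cross-block, so send ambiguous antibodies and those fitting no bin to the full panel.

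If you expect several more campaigns on this receptor, making your own reagents may save more. Small transient HEK293 cultures often provide enough tagged fragment to capture straight from supernatant. For conformational epitopes or fragments that fold poorly, domain swaps with a nonbinding ortholog, read by flow cytometry, are better. Both take several weeks to establish, so buying usually wins for a one-off target.

Before switching, run 15 to 20 previously assigned antibodies through the cheaper scheme blind, covering every region and including weak binders. Restore any fragment whose absence causes a wrong call. Thereafter, base assignments on positive binding, because a blank can simply mean a misfolded fragment, and confirm your final leads directly in the intact ectodomain.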